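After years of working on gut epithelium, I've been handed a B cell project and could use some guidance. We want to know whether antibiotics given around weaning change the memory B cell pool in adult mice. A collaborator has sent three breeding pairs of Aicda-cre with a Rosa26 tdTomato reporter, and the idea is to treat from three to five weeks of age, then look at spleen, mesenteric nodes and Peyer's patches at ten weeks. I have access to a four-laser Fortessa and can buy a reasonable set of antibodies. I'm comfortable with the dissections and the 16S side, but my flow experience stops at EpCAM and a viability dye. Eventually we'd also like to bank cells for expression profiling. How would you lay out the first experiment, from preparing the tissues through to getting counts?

I'd start with a staining pilot on two or three spare reporter adults and a Cre-negative control while the colony expands. Developing B cells can trigger Aicda-cre, so most resting Tomato+ splenic B cells could be naive. This varies between lines and labs, so check yours as below. Check that your Cre is constitutive, since the ERT2 version needs tamoxifen, and keep experimental mice heterozygous, because the common knock-in disrupts Aicda. For the comparison, aim for eight to ten mice per arm across at least four cages each, splitting litters and balancing sexes. Cage is your experimental unit. Collect feces at three, five and ten weeks.

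Mash tissues through 70 µm strainers into cold PBS with 2% FBS and 2 mM EDTA, skipping digestion. Lyse red cells in spleen only. Trim Peyer's patches closely, record their number and process them promptly, as they die fastest.

Stain two million cells with near-infrared fixable viability dye in plain PBS, block Fc receptors, then add titrated antibodies for 25 minutes on ice in Brilliant Stain Buffer. Assuming you have a 561 nm laser, try CD19 BV785, IgD BV711, IgM BV421, GL7 FITC, CD38 Alexa Fluor 700, IgA APC, CD138 BV650, CD93 BB700, CD21 BV510 and CD73 PE-Cy7. Leave PE empty for Tomato. Compensate with beads for antibodies and cells for Tomato and viability, and include fluorescence-minus-one controls for IgA, GL7, CD93 and CD73.

Gate live singlets, then CD19+ CD138-negative CD93-negative Tomato+ cells. Memory candidates are CD38-high and GL7-negative, whereas germinal center cells are CD38-low and GL7+. Count IgM-negative IgD-negative candidates as switched memory and IgM+ CD73+ ones separately, excluding CD21-high marginal zone cells and accepting that you'll miss some memory. Peyer's patches always have germinal centers, so set your gates there. Tomato marks AID expression at any age, so it won't date cells to the treatment window.

In the pilot spleens, compare the Tomato+ percentage of transitional cells (CD93+ IgM-high IgD+) with that of mature non-germinal-center cells. Similar values suggest mostly developmental labeling, which excluding CD93+ cells won't remove because their naive descendants stay labeled.

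Acquire 500,000 to a million events, with counting beads added just beforehand. Cells per organ equals gated events divided by bead events, multiplied by beads added, divided by the fraction of the organ stained. Report frequencies too.

For banking, sort a fixed number, say 2,000 to 5,000 switched memory cells, into RLT Plus with mercaptoethanol and store at −80°C, including both groups on each sort day.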